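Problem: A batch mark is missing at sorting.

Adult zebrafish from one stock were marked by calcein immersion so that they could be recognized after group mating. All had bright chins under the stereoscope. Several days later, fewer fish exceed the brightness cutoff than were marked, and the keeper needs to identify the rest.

Cause: Chin fluorescence comes from both bone and the dead, keratinized caps of breeding tubercles. Caps can fall off within a day, especially after spawning, taking their dye along. Replacements become stainable after 7–14 days but need fresh calcein.

Remedy: Lowering the cutoff still leaves skin in the score. Locate the tubercle discs and rows under reflected light, from below and from the side. Score only bone beyond those patches and their glow, against unmarked fish. Verify the chosen site on known marked animals first.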